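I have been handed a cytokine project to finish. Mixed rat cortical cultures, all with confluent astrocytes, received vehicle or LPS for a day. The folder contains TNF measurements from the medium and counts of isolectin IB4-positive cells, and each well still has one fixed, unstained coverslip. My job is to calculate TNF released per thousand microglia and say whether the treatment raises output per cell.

My denominator needs attention first. IB4 can pick out round, activated microglia while ramified ones fade into the astrocytes. That would undercount vehicle wells most, inflate their TNF per cell, and shrink the apparent treatment effect.

I will stain the remaining coverslips for Iba1, count nuclei within positive bodies, and scale density to each well's growth area. Then I will divide total TNF by that count and multiply by 1,000. IB4 will describe only the round subset. Since the evidence is qualitative, I will co-stain the vehicle coverslips to measure what lectin misses.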